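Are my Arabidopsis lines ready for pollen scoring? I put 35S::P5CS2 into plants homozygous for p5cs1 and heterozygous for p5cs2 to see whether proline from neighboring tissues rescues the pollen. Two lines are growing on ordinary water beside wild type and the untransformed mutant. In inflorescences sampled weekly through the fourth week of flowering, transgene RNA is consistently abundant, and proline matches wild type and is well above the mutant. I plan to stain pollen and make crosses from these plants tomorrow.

Yes, go ahead with the watering unchanged.

The usual worry with 35S-driven P5CS is that expression looks good in rosettes and then collapses around flowering, taking proline down to the mutant's level. A failed rescue then tells you nothing. In such lines, watering with 100 mM NaCl twice weekly from the onset of flowering can restore floral proline. Your weekly samples, however, show that both RNA and proline stay high in the inflorescences of the very plants you will score. Salt has nothing to restore and would only add a variable.

Count aberrant grains on coded slides from both lines and both controls. Then pollinate emasculated wild-type flowers and genotype the offspring for p5cs2, since normal shape does not prove fertility. Without rescue, expect nearly half the grains to be aberrant and almost no transmission. Full rescue gives nearly all normal grains and about 50% transmission.

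Interpret a negative narrowly, because proline in the inflorescence need not reach the pollen. A pollen-specific driver makes a good positive control, and you need a tapetum driver before making claims about all neighboring tissues.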